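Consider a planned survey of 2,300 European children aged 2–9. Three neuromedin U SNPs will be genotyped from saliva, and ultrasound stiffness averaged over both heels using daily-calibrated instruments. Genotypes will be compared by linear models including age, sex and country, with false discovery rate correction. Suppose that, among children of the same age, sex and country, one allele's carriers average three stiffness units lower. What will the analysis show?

Let's follow the three-unit difference from the child to the results table and see where any of it could leak away.

We start with the allele, which might act on bone directly or through growth, since neuromedin U is involved in energy balance. Could leaving body size out mislead us? Body size cannot change a child's genotype, so if the allele works through size, that is part of its total effect. For size to explain the whole gap, carriers would need to be appreciably smaller or lighter, whereas common variants usually shift size only slightly. Even then, the difference among children of the same age, sex and country would be real, and only its explanation would change.

Next we carry the genotype through saliva and the stiffness through the ultrasound device. Bacterial DNA in saliva may cost us some calls, and miscalling 1% of children would shave only a few percent off the difference for a common allele. Heel positioning adds noise, but averaging both heels and calibrating daily limit that, and we have no reason to expect such errors to track genotype.

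Finally, we reach the model, which makes exactly the comparison in which the difference was specified. If we assume a rough residual SD of 12 to 15 units and carriers making up 30 to 50% of the sample, the standard error is about 0.5 to 0.7. Three units is then four to six standard errors, easily enough to survive correction across three SNPs. Carriers would have to be uncommon, around 10% or fewer, for detection to become doubtful.

So we should see carriers averaging about three units lower, with a 95% interval of roughly two to four units lower, remaining significant after false discovery rate correction. The other SNPs may echo the signal if they are in linkage disequilibrium with it. This establishes an association, while leaving its mechanism open.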